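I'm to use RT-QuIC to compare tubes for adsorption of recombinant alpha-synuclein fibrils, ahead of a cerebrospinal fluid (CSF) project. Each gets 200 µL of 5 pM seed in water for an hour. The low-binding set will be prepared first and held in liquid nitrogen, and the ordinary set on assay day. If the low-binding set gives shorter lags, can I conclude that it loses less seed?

I'd be reading speed as amount in samples with different histories. Handling can change how active a given mass is, perhaps by breaking it into more growing ends. For these fibrils in water, one freeze and thaw can markedly shorten lags, especially at low concentrations, and five shorten them further. Only my low-binding set gets frozen, so I could credit the plastic with the nitrogen's work.

I'll fill both sets from one fresh dilution of a single-use concentrated aliquot and run them together, with unseeded controls. Seeds in CSF show no obvious freezing effect, but CSF itself speeds or inhibits seeding, depending on the laboratory. So I'll repeat the comparison with one dose in several donors' seed-negative CSF, comparing tubes within each donor and treating quantities across donors as approximate.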